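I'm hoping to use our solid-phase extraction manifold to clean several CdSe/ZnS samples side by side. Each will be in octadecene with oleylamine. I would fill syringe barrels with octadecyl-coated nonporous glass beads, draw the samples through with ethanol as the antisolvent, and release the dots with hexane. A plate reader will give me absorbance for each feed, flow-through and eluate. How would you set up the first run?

Load with methanol, which leaves the oil as a separate phase and lets silanized beads retain the dots. Ethanol precipitates them, but that doesn't establish capture. The clumps don't visibly hold to flat slides, and retention in packed beads is an open question.

Methanol loading is known for one formulation on a column, so try a single barrel first. Compare dilution-corrected first-exciton absorbance times volume across your fractions. If that barrel holds the dots, run the rest with methanol loading, a methanol wash, an ethanol wash and hexane elution.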